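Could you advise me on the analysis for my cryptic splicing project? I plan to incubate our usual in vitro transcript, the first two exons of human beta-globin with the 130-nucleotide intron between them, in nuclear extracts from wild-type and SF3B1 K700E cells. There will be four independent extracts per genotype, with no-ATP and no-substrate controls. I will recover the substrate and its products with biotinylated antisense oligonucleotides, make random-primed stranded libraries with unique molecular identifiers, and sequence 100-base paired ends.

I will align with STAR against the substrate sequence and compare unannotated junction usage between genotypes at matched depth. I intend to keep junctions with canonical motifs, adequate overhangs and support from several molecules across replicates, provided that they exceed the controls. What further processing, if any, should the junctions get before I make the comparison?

The main thing that can masquerade as a cryptic junction here is a deletion made by reverse transcriptase jumping between short repeats or across a hairpin. Your design handles that well. Most such jumps will lack canonical motifs, and those that arise on the unspliced substrate should also appear without ATP, where spliceosomes cannot act. The same control covers deletions already present in the transcript you added. Replication alone would not remove these reproducible artifacts, but you also require junctions to exceed the controls.

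Lariats deserve a thought, because they accumulate in these reactions, depend on ATP, and will be copied by random priming. When reverse transcriptase crosses the branch, though, the resulting read has sequence from near the branch point followed by the start of the intron. That order is backward relative to your reference, so STAR should clip the read or treat it as chimeric. I would not expect it to pass as an ordinary canonical junction.

Endogenous globin RNA could matter, particularly if your cells are erythroid, and aligning to a tiny reference can force foreign reads into the wrong place. However, capture enriches your substrate, and the no-substrate control shows what the extract contributes. The molecular identifiers deal with PCR jackpots, while your overhang requirement removes the flimsiest alignments.

You might be tempted to merge nearby junctions or discard those close to the normal acceptor, as some pipelines do to tidy up alignment noise. Here that would risk deleting the result, since K700E tends to favor acceptors roughly 10 to 30 nucleotides upstream of the usual one. With a known substrate sequence and accurate 100-base reads, those sites should be easy to distinguish.

So I am fairly confident that the junctions need no further processing, and you should go ahead with the filters you have. When you calculate usage, express each junction's molecule count as a fraction of all spliced molecules in that extract, because extracts can differ in splicing efficiency even at matched depth. Then compare those fractions between the four wild-type and four mutant extracts.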